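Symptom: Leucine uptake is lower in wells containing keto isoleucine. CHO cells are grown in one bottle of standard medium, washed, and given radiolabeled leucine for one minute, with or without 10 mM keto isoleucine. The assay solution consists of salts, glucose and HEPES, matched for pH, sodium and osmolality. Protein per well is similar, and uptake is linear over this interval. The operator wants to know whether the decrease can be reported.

Report it as an effect of the additive. In complete culture medium, keto isoleucine can deplete riboflavin before use, leaving treated and control cells with different vitamin supplies, and each finished medium then needs assaying. Here all the cells grew in the same medium and met the keto acid only in a buffer with no riboflavin to lose, so no vitamin assay is called for.

Subtract background counts, normalize to protein and time, and express treated uptake as a percentage of the control, with the variation between replicates.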